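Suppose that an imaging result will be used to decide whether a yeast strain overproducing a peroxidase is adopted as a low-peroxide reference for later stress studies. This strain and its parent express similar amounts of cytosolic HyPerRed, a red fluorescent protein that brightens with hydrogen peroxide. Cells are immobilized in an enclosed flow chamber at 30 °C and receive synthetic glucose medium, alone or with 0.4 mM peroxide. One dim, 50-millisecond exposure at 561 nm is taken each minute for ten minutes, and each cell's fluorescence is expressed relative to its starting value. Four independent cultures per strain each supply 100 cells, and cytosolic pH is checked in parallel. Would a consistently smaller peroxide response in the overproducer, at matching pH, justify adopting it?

HyPerRed's brightness depends on pH as well as oxidation, and peroxide can acidify yeast cytosol, so a strain that acidified more could falsely appear to contain less peroxide. Here pH is checked in parallel and the conclusion is conditional on its matching, which removes that explanation. Similar sensor expression likewise makes unequal background contributions or peroxide buffering by the probe unlikely.

Light could distort a red fluorescent protein's signal through bleaching or photoswitching. But ten or eleven dim exposures of 50 milliseconds total about half a second, with no blue excitation, and cells in medium alone would reveal any drift. The enclosed chamber does not worry me either. Oxygen is needed for chromophore maturation, but a ten-minute response comes from protein that has already matured, and flow replenishes both medium and peroxide.

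Dividing by starting fluorescence deserves more thought, since a sensor that begins partly oxidized has less room to brighten. For that to mislead, the overproducer would need to start substantially more oxidized than its parent. Extra peroxidase should leave resting peroxide similar or lower, giving equal or greater room to respond. If the enzyme competed for the reductants that reset the sensor, that would tend to prolong the signal during the challenge. Saturation at 0.4 mM would tend to make the strains look alike. These effects are more likely to hide a real advantage than to create one.

As for chance, 100 cells give a precise mean for each culture, and four independent cultures per strain show whether the difference exceeds variation between cultures. If all four overproducer means fell below all four parental means, that ordering would arise by luck only once in seventy tries.

A consistently smaller response at matching pH would leave me reasonably confident that the overproducer keeps cytosolic peroxide lower under this challenge, which is the property wanted in the reference. I would run the experiment as planned and adopt the strain on that result.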